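A cell biologist naturally expects bafilomycin, which stops lysosomal digestion, to trap doomed proteins in lysosomes. Yet after long treatment some accumulate in the Golgi, probably because the same proton pump works there, and lysosomal delivery is underestimated. A tool that acts at two sites can misplace the process being studied.

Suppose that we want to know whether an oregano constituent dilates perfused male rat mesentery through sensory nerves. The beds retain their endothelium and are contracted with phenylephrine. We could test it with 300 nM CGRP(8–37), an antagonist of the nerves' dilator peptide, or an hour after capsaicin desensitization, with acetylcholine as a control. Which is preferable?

Desensitization also relies on a tool having one site of action, and whatever it disturbs elsewhere enters the result. Here the nerves are the intended site, like the lysosome, and the endothelium is the second. Lost endothelial dilation would be misassigned to nerves.

Choose the antagonist. The CGRP that capsaicin releases nearly eliminates stimulated endothelial nitric oxide (NO) production within an hour, and compensating prostanoids leave acetylcholine relaxation looking intact. If you add capsaicin as corroboration, examine NO separately. In companion beds, maintain 10 µM indomethacin, contract with 70 mM KCl, and compare responses to 100 nM acetylcholine after capsaicin and after vehicle.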